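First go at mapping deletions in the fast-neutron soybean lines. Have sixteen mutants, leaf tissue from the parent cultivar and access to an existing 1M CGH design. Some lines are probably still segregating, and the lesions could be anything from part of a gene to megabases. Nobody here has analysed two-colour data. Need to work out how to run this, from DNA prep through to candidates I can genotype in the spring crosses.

I'd hybridize one plant per mutant against the parent, call deletions, then turn the best into breakpoint PCR markers. At one array per slide, that takes sixteen slides, plus a parent self-self and ideally two spares. Run the self-self and two mutants first, preferably through an experienced core.

Tag each plant, choosing one with the phenotype, and save its seed. Avoid pooling siblings, which dilutes segregating deletions. Extract young leaves with a plant column kit, or CTAB plus cleanup, including RNase. Aim for intact DNA with A260/280 near 1.8 and A260/230 near 2. Make one large reference prep, ideally from the seed stock used for irradiation.

Assuming Agilent arrays, label 1 µg of each DNA, measured by Qubit, with Cy5 for mutant and Cy3 for parent. Check incorporation, hybridize for 40 hours at 67°C and 20 rpm, then wash and scan immediately, protecting against ozone.

Use Feature Extraction followed by Agilent Genomic Workbench, or limma and DNAcopy if someone knows R. Check which Williams 82 assembly the probes use before looking up genes. Aim for derivative log ratio spread below 0.25, and start with ADM-2 at 6 and three consecutive probes. On a log2 mutant/parent scale, unchanged DNA sits at 0, heterozygous deletions near -1, homozygous deletions usually below -2, and single-copy gains near +0.58. Duplicated soybean sequence can make losses shallower. Identical calls in independent lines usually reflect variation within the cultivar.

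Prioritize deletions that remove exons, keeping heterozygous ones. Place primers outside the nearest unchanged probes, amplify across the gap with long-range polymerase and sequence the junction. A three-primer assay then distinguishes all three genotypes. If the junction won't amplify, use qPCR or digital PCR. Check cosegregation in siblings before choosing spring parents, since each line probably carries several lesions.

Expect resolution of a few kilobases in well-covered regions. For lines without a candidate, sequencing at 20 to 30x can find smaller deletions, inversions and translocations.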